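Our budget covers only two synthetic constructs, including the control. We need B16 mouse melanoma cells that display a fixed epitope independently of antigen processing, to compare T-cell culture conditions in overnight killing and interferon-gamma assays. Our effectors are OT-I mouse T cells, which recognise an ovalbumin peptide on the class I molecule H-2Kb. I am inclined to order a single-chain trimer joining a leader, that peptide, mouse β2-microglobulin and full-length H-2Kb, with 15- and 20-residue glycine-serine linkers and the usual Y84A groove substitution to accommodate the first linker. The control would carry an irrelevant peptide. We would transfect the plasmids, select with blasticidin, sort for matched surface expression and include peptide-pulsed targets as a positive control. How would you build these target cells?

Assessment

The ovalbumin peptide binds H-2Kb tightly, and OT-I cells recognise it well as a single-chain trimer with these linkers. Because the leader delivers the whole chain into the endoplasmic reticulum, display needs neither the proteasome nor the peptide transporter, which suits B16 cells with their weak antigen processing.

I wonder first whether the tethered peptide could be displaced, which would argue for a disulfide trap. That matters most for weak binders. A strong binder held at high local concentration should rebind readily, and any modest loss would be shared by all the T-cell conditions, since they meet the same targets. Y84A opens the end of the groove for the linker and leaves the CD8 binding site in the alpha-3 domain intact, so I see no reason to alter it.

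Next, interferon-gamma released overnight will raise endogenous class I and PD-L1 on the antigen-bearing targets more than on the controls. However, B16 has no ovalbumin, so extra H-2Kb supplies no new source of the epitope. PD-L1 induction follows from recognition and is part of what an effective T cell must overcome. Endogenous H-2Kb could also blur the sort, but it is low on unstimulated B16, so the transgene should dominate the staining in both lines.

Finally, separately selected lines might grow or die at slightly different rates. Sorted populations average over integration sites, both undergo the same selection, and killing is ordinarily calculated against each line's own wells without T cells. The irrelevant trimer accounts for overexpression and nonspecific killing, making it a good use of the second construct. Pulsed targets will carry a different epitope density, but they only need to show that the effectors work.

I am fairly confident that none of these concerns would distort the comparison of culture conditions. I would build the cells as proposed, ordering the two Y84A trimers, selecting with blasticidin, sorting for matched surface expression and running the pulsed targets alongside.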